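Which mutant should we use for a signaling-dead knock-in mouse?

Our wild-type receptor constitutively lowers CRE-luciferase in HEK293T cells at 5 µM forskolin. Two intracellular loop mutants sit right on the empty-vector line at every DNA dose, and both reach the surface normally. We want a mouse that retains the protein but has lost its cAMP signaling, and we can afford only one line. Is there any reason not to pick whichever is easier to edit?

Readings like yours arise from a contest at adenylyl cyclase: Gs stimulates it, Gi inhibits it, and luciferase reports the outcome. A mutant can land on the vector line by losing all coupling. It can also land there if the wild type uses both proteins and the mutation weakens Gi just enough to balance Gs. More DNA then boosts both, and normal expression cannot tell you which mouse you would be making.

Test the wild type and both mutants as follows. Steps 2 to 4 matter most.

1. Establish a forskolin dose-response for each cell line, since the same dose can give quite different backgrounds.
2. Titrate each construct at zero, submaximal and high forskolin, initially 0, 5 and 50 µM. Calculate fold response = receptor luminescence / empty-vector luminescence, matching line, total DNA and treatment. A balanced mutant may exceed one without forskolin and drop below one at the top dose.
3. Add pertussis toxin at submaximal forskolin. An upward shift implicates Gi/o, and a dose-dependent rise above treated vector implicates Gs. Gz escapes this block.
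4. Compare Gαs/olf knockout cells with their parent. Lost stimulation supports Gs, and newly visible suppression supports Gi. The knockout may lose most of its forskolin response. If so, supply a C-terminally truncated Gαs that supports cyclase but cannot couple to receptors.
5. Validate both manipulations with known constitutive Gs and Gi receptors, then confirm with G-protein dissociation BRET, where activation reduces the acceptor/donor ratio.

Choose a mutant that stays flat throughout while the controls work. Evidence for the forskolin reversal is thin, and the frequency of cancellation is unknown, so do the pathway blocks even if you see no reversal. A clean result still leaves Gq, G12/13, ligand responses and behavior in mouse tissue untested.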